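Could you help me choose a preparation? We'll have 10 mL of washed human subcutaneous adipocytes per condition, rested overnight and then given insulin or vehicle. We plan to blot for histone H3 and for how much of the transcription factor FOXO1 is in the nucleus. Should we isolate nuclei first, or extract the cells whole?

Any fractionation spends part of a limited sample, so ask what it buys. If it only provides cleaning that the extraction would do anyway, the loss is wasted. That applies to bulk adipocyte histones: putting whole cells into 0.33 M sulfuric acid and removing the oil afterwards can double or triple the yield, for reasons still unknown.

But that shortcut requires that you don't care where in the cell a protein was. FOXO1 shuttles between nucleus and cytoplasm, and insulin can move it without changing its total. A whole-cell extract would merge the pools you need to distinguish. Isolate the nuclei, lyse them in SDS sample buffer, and measure FOXO1 relative to H3.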